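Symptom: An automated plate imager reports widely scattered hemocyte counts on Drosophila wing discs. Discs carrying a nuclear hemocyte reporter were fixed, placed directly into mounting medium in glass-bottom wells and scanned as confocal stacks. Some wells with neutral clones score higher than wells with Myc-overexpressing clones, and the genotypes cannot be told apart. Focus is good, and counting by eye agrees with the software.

Cause: Such counts arise when discs carry over a variable load of loosely attached hemocytes from the hemolymph. Recruited cells appear to grip harder, but the imager counts both kinds.

Remedy: Titrate washing before loading the plate.

1. Fix in 4% paraformaldehyde for 30 minutes at room temperature.
2. Give batches of control and known recruiting discs zero to five 10-minute washes in PBS with 0.1% Tween-20, rotating gently. Soaking in stationary wells may not suffice.
3. Plot counts against wash number. Select the point where controls are uniformly low and recruiting discs still hold cells, usually three or four washes.
4. Apply that setting to fresh samples. Report wash-resistant hemocytes per disc, with wash number, duration and agitation.

Controls should lose more cells, since unequal retention is the signal. If even the positive control comes out bare, reduce the force or number of washes, including any automated rinses.

Results differ between laboratories, so confirm the separation with your own plate handling before running a screen.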